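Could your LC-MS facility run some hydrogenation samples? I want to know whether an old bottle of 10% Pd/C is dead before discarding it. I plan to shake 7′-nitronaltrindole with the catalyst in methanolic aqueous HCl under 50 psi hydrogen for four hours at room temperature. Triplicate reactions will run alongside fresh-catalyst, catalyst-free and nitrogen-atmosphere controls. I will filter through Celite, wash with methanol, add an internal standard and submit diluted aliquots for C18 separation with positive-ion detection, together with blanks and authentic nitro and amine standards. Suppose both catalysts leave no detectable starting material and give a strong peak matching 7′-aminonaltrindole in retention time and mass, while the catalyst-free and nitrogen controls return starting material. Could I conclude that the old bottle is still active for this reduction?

A dead catalyst could appear active only if something else reduced the nitro group or the analysis mistook another substance for the amine. Palladium residues in a hydrogenation vessel are a plausible source of unwanted activity, but they should also produce amine in the catalyst-free reaction. Reduction by acid attacking exposed metal should likewise appear in the controls. Their return of starting material argues against both explanations.

Nitro compounds can undergo some reduction in an ion source, but the resulting signal would appear at the nitro compound's retention time and would also occur with its standard. A hydroxylamine intermediate is 16 mass units heavier than the amine. Opening the cyclopropyl ring or reducing the indole would add two units, and chlorination during reduction in hydrochloric acid would add about 34. None is likely to match authentic aminonaltrindole in both mass and retention time. Injection blanks address carryover from standards or fresh-catalyst samples.

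Adsorption deserves attention because carbon can retain a large aromatic molecule and make it seem consumed. However, the nitrogen control returns starting material despite contact with the catalyst, and adsorption could not create a strong amine peak. Acidic methanol also favours keeping these basic compounds in solution. Since the internal standard is added after filtration, it cannot correct losses on carbon or Celite, but that affects an estimate of yield more than the evidence that reduction occurred.

Finally, aromatic nitro groups are easily reduced, so a partly deactivated catalyst could finish within four hours at 50 psi and look identical to a fresh one. That would undermine a claim of equal rates, or of fitness for a harder hydrogenation. The question here is only whether the old bottle still performs this reduction, and the endpoint tests that directly.

The experiment should go ahead as planned. Given the stated results, the risk of a false positive is small, and it could be concluded with high confidence that the old catalyst remains active for this reduction at the loading and conditions tested.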